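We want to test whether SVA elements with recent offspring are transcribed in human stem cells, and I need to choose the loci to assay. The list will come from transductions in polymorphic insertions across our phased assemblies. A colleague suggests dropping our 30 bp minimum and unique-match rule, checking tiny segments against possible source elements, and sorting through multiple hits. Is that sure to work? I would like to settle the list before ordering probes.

Yes, your present rules discard real transductions. In this material they go down to 9 bp, very short ones often match a candidate source's target-site duplication (TSD), and longer ones can hit several loci. Individual short calls are less certain, since their false-positive rate is unknown and some of the tiniest might be mutated poly(A) tail.

Keep extra non-poly(A) 3′ sequence inside each insertion's TSDs. Search GRCh38, T2T-CHM13 and your own insertions for candidate sources, choosing them by similarity of the SVA alone. Look for each candidate's TSD in the segment. Then compare segments under 30 bp with the sequence just beyond those candidates' tails, and beyond equally many unrelated tails. Lower your cutoff only as far as candidate matches clearly win. If the rates are alike, leave those segments unresolved.

For multiple hits, filter by identity and exclude as origins any followed by poly(A) or enclosed with an SVA in one TSD pair. Such a copy can still be the immediate source. Expect about a sixth of transduction-carrying insertions to have no recoverable source.

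Order probes for sources backed by long segments, plus those whose short segments pass the comparison.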